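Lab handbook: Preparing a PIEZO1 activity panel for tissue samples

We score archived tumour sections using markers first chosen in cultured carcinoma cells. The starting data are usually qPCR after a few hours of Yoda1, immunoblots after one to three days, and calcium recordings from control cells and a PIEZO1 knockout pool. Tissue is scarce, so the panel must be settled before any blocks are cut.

Qualify each marker individually. Yoda1 responses as late as day four often require PIEZO1, but a knockout can lose its calcium signal and much of its early transcription while keeping part of a protein response. The evidence for that pattern is limited and other groups' findings vary, so check it in our cells.

1. Plate knockout and scrambled-guide cells together, with vehicle for every harvest, in at least three independent experiments. Compare baselines, because a shifted starting level can distort fold changes.
2. Verify calcium loss at every passage used, up to the top dose. Genotype the pool and keep passages low, because its composition can drift.
3. Apply ATP for calcium and an unrelated inducer, such as EGF, for markers. Generally unresponsive cells would give a false impression of dependence.
4. Collect early RNA and late protein at several doses in both genotypes. This step matters most, because days of exposure may recruit routes that a calcium recording never sees. A dose response alone does not establish specificity.
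5. Calculate R = log(treated/vehicle in knockout) / log(treated/vehicle in control) for each endpoint. Zero means the whole response needs PIEZO1, and one means none does. Attach an interval, since small denominators make R erratic, and test the genotype-by-treatment interaction, matched by experiment.
6. Repeat with siRNA to guard against editing artefacts. Use an intracellular chelator to learn whether early responses need calcium.
7. Take persistent responses into validated null clones before recording them as off-target. Persistence alone proves neither a failed knockout nor a second target, and pools can hide functional cells.

Admit markers with strong control responses and low R, crediting PIEZO1 with only the portion lost on deletion. Otherwise we could spend irreplaceable sections scoring a side effect of the compound. Passing these checks does not establish that a marker reports mechanical activation in tissue, which needs separate validation.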